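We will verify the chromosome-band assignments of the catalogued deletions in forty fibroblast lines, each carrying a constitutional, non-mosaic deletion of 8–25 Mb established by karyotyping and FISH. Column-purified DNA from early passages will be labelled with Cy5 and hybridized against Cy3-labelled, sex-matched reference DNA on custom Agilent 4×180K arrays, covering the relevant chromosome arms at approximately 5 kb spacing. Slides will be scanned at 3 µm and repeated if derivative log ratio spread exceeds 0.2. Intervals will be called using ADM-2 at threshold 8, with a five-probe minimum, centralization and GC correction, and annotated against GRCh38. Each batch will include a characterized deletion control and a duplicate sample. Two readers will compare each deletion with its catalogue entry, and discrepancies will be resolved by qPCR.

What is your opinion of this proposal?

The scale of these deletions is the natural place for me to begin. At 5 kb spacing, a loss of 8–25 Mb spans roughly 1,600 to 5,000 probes. A non-mosaic heterozygous deletion should shift their log2 ratios towards minus one, far beyond the permitted noise. An ADM-2 threshold of 8 and a five-probe minimum should therefore detect these events comfortably, and small incidental calls would be easy to distinguish from them.

I next consider whether a targeted design could upset normalization. Centralization can misplace the baseline when much of an array is deleted. Here, roughly 180,000 probes provide room for roughly 900 Mb of coverage, and the largest deletion would occupy only about three percent of a filled array. Normal sequence should dominate. Covering the relevant arms also supplies flanking probes, so a deletion lying a band or two from its catalogued position would still be captured.

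Culture artefacts seem a small threat, since early passages limit clonal drift and a constitutional deletion should remain in essentially every cell. Ozone damage to Cy5 and GC-related waves could degrade the data, but neither readily imitates a sharply bounded, single-copy loss across thousands of probes. GC correction, the noise limit and the batch controls give adequate protection.

Finally, I ask whether sequence coordinates can fairly verify microscope-based assignments. GRCh38 band boundaries are approximate, and repetitive regions can leave gaps around breakpoints, so some disagreements involving adjacent sub-bands are likely. The array is still generally much more precise than the original banding, and the readers can recognize borderline cases while qPCR tests whether disputed sequence is missing. Arrays cannot reveal balanced rearrangements, but the aim is only to locate known losses.

I would go ahead as planned. I am confident that the method suits deletions of this size, and that the risk of a materially wrong band assignment is low with the checks already included.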